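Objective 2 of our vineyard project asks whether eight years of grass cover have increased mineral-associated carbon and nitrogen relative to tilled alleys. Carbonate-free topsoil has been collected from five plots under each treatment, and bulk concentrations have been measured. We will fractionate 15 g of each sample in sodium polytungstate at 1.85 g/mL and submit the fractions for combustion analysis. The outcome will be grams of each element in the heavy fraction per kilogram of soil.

Heavy fractions will be dried without washing and analysed with their residual salt. Repeated rinses mobilise organic matter from sodium-treated soil, typically removing on the order of a tenth of its carbon, and unequal losses could distort the treatment difference.

We will buy low-nitrogen polytungstate and confirm by analysis that its C and N are negligible. After aspiration, each pellet will be dried to constant mass at about 50 °C, weighed and ground whole. Each outcome will be calculated as measured concentration × pellet mass including salt / initial dry soil mass.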